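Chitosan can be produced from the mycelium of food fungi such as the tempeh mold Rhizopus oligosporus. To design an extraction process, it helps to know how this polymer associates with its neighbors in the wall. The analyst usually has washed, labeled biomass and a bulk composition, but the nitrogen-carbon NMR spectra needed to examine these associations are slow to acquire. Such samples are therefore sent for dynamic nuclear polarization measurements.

Wetting the biomass with polarizing agent does not ensure that its walls will polarize. Whole hyphae can sit in the solution for any length of time and gain nothing, apparently because closely packed polymers keep the radical at a distance. The agent should be worked in by grinding.

For about 5 mg of moist biomass, use 50 µL of freshly made 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume), and grind the two together thoroughly for 10–15 minutes. Spin the hydrated paste in a sapphire rotor near 100 K. The acceptance test is the microwave on/off intensity ratio of the anomeric carbons at 99–105 ppm. A ratio of around 30 at 600 MHz, with buildup in 3–5 seconds, indicates success. At a ratio near 1, an intended one-hour measurement would take over a month. Enhancement confined to the solvent means the paste should return to the mortar.

Little is established about how well these conditions transfer to chitosan-rich walls, so test every preparation. Conventional spectra taken before and after grinding help reveal any structural disturbance.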